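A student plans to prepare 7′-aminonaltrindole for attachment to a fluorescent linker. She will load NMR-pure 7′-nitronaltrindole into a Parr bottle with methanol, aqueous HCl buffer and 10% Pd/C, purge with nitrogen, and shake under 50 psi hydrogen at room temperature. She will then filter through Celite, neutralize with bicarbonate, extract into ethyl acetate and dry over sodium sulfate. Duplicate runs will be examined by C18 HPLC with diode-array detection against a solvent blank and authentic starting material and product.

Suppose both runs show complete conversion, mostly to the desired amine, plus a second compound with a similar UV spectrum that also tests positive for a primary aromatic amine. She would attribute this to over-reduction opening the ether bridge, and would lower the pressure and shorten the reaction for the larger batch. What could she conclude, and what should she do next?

A similar UV spectrum and a positive amine test tell me that the second compound probably retains an aminoindole chromophore. Neither reports clearly on the ether bridge, and her standards establish only that it differs from starting material and product. A carried-over impurity seems unlikely at any substantial level, given the clean NMR, while reduction to an indoline should noticeably change the spectrum.

Could hydrogen open the bridge? That cleavage is conceivable, but I would not expect it readily over palladium at room temperature. Opening the cyclopropylmethyl group would fit her observations equally well. Both would add two mass units, so even a mass spectrum would not separate those explanations.

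The acid suggests another route. Nitro reduction passes through an arylhydroxylamine, which can lose water when protonated and capture a nucleophile on the ring. Here the position para to that nitrogen is free, the indole is electron-rich, and chloride, methanol and water are all available. The resulting chloro, methoxy or hydroxy compound would still be a primary aromatic amine, plausibly with a similar spectrum. Palladium might remove a chlorine again, but I would not rely on that in acid. This matters because lower hydrogen pressure could let the hydroxylamine linger and increase the byproduct, especially in a larger batch with poorer gas transfer. The extra amine could then couple to her fluorescent linker too.

She can conclude that the reduction mostly works and reproducibly gives an unidentified second amine. I am confident that bridge opening is unproven, and moderately suspicious of the acid. Before scaling up, I would take two steps. First, she should identify the byproduct by mass, where roughly 34 extra units with a chlorine isotope pattern, 30 or 16 would indicate ring substitution, while two would require NMR of the cyclopropyl and H-5 signals. Second, she should repeat one small run without HCl, keeping pressure and time unchanged, and scale that version if it is clean.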